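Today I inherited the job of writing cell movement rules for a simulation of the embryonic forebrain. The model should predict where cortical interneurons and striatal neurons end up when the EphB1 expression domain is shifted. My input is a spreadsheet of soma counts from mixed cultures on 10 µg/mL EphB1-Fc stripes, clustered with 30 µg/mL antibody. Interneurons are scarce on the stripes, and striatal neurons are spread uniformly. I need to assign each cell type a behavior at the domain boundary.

A rushed model would let striatal neurons pass straight through EphB1 territory, possibly misplacing them in every prediction. A coating that repels interneurons can be too weak to stop their neighbors. Before setting that rule, I will request 50 µg/mL stripes with 80 µg/mL antibody beside the original condition, each with matched Fc controls and counts by cell type. If striatal cells accumulate and imaging confirms arrest, I will give them a concentration-dependent stop rule. Two doses cannot locate its threshold, so I will vary that parameter across runs.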